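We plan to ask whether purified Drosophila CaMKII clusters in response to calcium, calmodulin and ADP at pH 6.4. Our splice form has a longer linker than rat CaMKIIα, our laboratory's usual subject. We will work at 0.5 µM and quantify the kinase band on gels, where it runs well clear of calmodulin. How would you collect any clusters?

Calmodulin contaminating the measurement would be a natural concern, but your gels separate it from the kinase.

What matters more is the move from a familiar target to one whose requirements are unknown. Carry over the familiar test strength, and a capable but weaker system may never leave baseline. Long lymph vessels rarely respond to pressure gradients that inhibit short ones, probably because they experience insufficient shear. For you, the equivalent would be adopting α's 16,000 × g spin and wrongly deciding that flies lack this behaviour.

I can only suspect that for your protein. It does happen with mammalian CaMKIIβ, whose longer linkers may make its clusters smaller or looser. They mostly evade 16,000 × g but are detectable at 100,000 × g.

Start by clearing your stock at 100,000 × g for 45 minutes at 4 °C. Then compare both forces, spinning for 30 minutes at 4 °C with non-induced controls at each. Check that those controls stay largely soluble, and withhold a negative verdict unless the harder spin also shows no induced increase.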